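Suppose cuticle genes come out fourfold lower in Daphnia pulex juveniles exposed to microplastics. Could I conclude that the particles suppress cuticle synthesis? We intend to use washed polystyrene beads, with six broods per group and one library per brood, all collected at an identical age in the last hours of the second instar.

**Best answer:** You would be taking one snapshot of something that rises and falls on its own schedule. Two groups following the very same curve give different readings if one is slightly behind. Many cuticle genes climb as the molt approaches, so exposed broods that lag, by chance or through treatment, could look suppressed while being on course to make a normal cuticle.

Daphnia of identical age and instar can fall into different molt sub-stages, and these needn't divide evenly between groups. Before claiming suppression, read the premolt markers kkv and nvd1 in every library, assign sub-stages from those and your expression clusters, and compare within them. Take the markers' first principal component as a phase score and test `~ phase + treatment` against `~ phase`. Keep the cuticle genes in, since they may respond to both. A drop that survives adjustment supports your reading, provided the groups' phase scores overlap. Without overlap, you cannot tell suppression from delay.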